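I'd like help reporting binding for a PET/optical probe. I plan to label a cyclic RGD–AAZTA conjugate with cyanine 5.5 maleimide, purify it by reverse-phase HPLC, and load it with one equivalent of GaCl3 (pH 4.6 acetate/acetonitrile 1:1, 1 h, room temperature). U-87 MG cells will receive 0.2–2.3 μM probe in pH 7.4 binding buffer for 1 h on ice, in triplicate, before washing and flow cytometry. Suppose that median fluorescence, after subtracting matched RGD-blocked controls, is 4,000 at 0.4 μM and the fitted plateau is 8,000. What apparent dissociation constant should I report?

Flow cytometry measures the probe left on each cell, and subtracting the RGD-blocked control removes autofluorescence and nonspecific sticking of the dye. For one class of sites, the remaining signal follows F = Fmax × C/(Kd + C), so Kd is the free concentration giving half the plateau.

Using the added concentration would mislead you if the cells took a substantial share of the probe out of solution. As a rough estimate, 100 μl at 0.4 μM contains 40 pmol, while a million cells with 100,000 integrins each offer less than 0.2 pmol of sites. Depletion is therefore negligible.

Your numbers give Kd = 0.4 × (8,000/4,000 − 1), so **report an apparent Kd of about 0.4 μM (400 nM)**, with the confidence interval from the full fit. Your concentrations span roughly 33% to 85% occupancy and bracket that midpoint. State that the value is for the gallium-loaded probe on U-87 MG cells, measured by flow cytometry after 1 h on ice at pH 7.4 and washing.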